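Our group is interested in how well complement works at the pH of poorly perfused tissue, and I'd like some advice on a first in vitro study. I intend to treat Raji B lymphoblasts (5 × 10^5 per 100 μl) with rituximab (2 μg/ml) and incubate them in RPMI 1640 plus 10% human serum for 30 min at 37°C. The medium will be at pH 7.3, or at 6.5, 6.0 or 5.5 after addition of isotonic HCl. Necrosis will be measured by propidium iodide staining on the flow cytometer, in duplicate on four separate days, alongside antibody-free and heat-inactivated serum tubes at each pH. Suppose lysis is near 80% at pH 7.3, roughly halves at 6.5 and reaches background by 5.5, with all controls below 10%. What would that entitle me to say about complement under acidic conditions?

Rituximab clusters CD20, recruits C1q and starts the classical pathway, ending in membrane pores that admit propidium iodide. Your readout therefore depends on both coating and the cascade, so could acid simply be loosening the antibody? That would take a substantial loss of affinity by pH 6.5, where killing has already halved. Ordinary IgG binding generally tolerates such mild acidity, and stripping it usually takes about pH 3. Poor coating is an unlikely explanation for your curve.

You could say that extracellular acidity progressively inhibits rituximab-triggered, complement-dependent killing of Raji cells, with roughly half lost at pH 6.5 and none detectable at 5.5. The antibody-free and heat-inactivated tubes show that killing needs both antibody and active serum, and that acid alone does little harm over 30 minutes.

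The 6.5 result is the most relevant to poorly perfused tissue, since 5.5 is extreme. Report the four days as your replicates, and frame the claim around classical pathway lysis in 10% serum. Finding which step is inhibited would be the next study.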